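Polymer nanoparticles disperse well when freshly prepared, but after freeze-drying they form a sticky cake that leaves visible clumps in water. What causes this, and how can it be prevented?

Most likely, the particles are being forced together as ice forms and then fusing during drying. Stickiness also suggests cake collapse, residual moisture or solvent, or a polymer with a low glass transition temperature.

Remove organic solvent thoroughly, then add 5 to 10% w/v trehalose or sucrose. Freeze shallow fills quickly, keep the product below about −35 °C during primary drying, and finish drying below the polymer's glass transition where possible. Seal promptly, store cold and rehydrate with gentle swirling.

To locate the problem, freeze and thaw samples with and without sugar, then check them by DLS. Clumping after thawing calls for more sugar or a stabiliser such as poloxamer 188, while clumping only after drying calls for a colder, longer cycle. Very soft polymers may keep better as refrigerated dispersions.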